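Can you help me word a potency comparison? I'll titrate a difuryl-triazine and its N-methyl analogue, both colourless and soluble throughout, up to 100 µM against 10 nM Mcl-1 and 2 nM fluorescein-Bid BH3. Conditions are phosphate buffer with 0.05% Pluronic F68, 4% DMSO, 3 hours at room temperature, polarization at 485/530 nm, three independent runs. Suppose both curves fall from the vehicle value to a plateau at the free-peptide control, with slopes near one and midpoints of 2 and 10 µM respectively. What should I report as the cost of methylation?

Let's first ask whether these aromatics could fake displacement. Being colourless, they won't appreciably absorb at 485 or 530 nm, and a fluorescent impurity or probe quenching would have to dominate the signal to explain the whole drop. We would then have no reason to land exactly on the free-peptide value, yet both curves level off there. Interference is unlikely, and the raw intensities offer a free check.

Could something else hold back one analogue? Pluronic limits sticking to the plate, and at 0.05% F68 should offer few micelles to hide in. Both compounds stay soluble, and slopes near one argue against aggregation. Phosphate sets fluorescein's ionisation and 4% DMSO may shift peptide affinity, but both apply equally to the two curves. Three hours at room temperature should be ample for equilibration, and 10 nM protein cannot deplete micromolar compound. Competition with the probe scales both midpoints essentially alike, so it cancels in our ratio.

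We can therefore write: "N-methylation reduced potency fivefold, raising the IC50 for displacing Bid BH3 from Mcl-1 from 2 to 10 µM." That is 0.7 log units, or roughly 1 kcal/mol of apparent binding free energy.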